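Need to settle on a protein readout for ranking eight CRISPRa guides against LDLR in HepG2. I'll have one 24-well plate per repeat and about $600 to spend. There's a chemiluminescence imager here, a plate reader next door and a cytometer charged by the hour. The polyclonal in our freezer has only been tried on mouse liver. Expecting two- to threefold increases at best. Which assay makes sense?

I'd use flow cytometry for surface LDLR on live cells. It resolves twofold changes well, needs only one well per sample and measures the receptor available to take up LDL. Spend roughly $350 to $400 on a PE- or APC-conjugated monoclonal validated for human LDLR flow, such as clone C7, and the rest on about three hours of cytometer time, depending on your rate.

Each plate fits eight guides and a non-targeting control in duplicate, leaving six wells for unstained, knockdown and positive controls. Overnight lipoprotein-depleted serum plus a statin makes a good positive. Keep the test wells in full serum at matched confluence, since sterol depletion raises baseline LDLR and could shrink your window.

About 72 hours after guide delivery, detach with EDTA or brief Accutase, avoiding trypsin, which can cleave the receptor. Stain for 30 minutes on ice, add a viability dye and strain the cells, because HepG2 clump badly. Collect 10,000 live singlets, gating on the guide marker if you have one. Rank by background-subtracted median fluorescence relative to non-targeting across three repeats, treating close scores as ties.

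If cytometer time is too expensive, a human LDLR ELISA on lysates is the next choice, though one kit may take most of the budget. I'd reserve westerns for confirming the top two, and only after your polyclonal passes a HepG2 knockdown test.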